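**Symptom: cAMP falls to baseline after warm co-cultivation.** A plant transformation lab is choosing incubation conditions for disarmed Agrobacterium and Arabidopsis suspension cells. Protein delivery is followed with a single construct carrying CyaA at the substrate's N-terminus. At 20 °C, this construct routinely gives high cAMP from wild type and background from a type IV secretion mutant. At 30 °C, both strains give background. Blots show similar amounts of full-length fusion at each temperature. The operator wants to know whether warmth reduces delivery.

**Interpretation:** A rushed reading of baseline cAMP can blame the biology when the construct is at fault. That happens with untested proteins, where CyaA on one end may prevent delivery of a well-expressed fusion, and a negative remains inconclusive until the other end is tried. Here, the identical construct gives secretion-dependent delivery at 20 °C. Its orientation is validated for this protein, so continue with it and make an ordinary comparison of conditions.

**Procedure:**

1. Divide one batch of plant cells between the two temperatures. Use the same bacterial cultures, cell ratio, induction medium and sampling times for both.
2. At each temperature, include the fusion in wild type and in the secretion mutant. The wild-type sample at 20 °C serves as the positive control.
3. Include plant cells without bacteria, and cells given bacteria expressing CyaA alone. Use them to set a background for each temperature.
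4. At harvest, check fusion abundance and the viability of both partners, since dying cells could also explain low cAMP.
5. Confirm that the reporter works at both temperatures by assaying bacterial lysate with added calmodulin and ATP.
6. Extract all co-cultures in the same way, measure cAMP within the range of the standard curve, and normalise to the amount of plant material.
7. Repeat with independent cultures, and compare the gap between wild type and mutant at each temperature.

**Resolution:** If the gap is reproducible at 20 °C and absent at 30 °C while the other checks hold, report that warmth reduced delivery below detection at the times sampled. Use the cooler condition for this assay. The result does not identify which stage of transfer is sensitive to heat. If the 20 °C control also fails, check induction, the cells and the cAMP reagents, then repeat the run. Neither outcome calls for moving the reporter.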